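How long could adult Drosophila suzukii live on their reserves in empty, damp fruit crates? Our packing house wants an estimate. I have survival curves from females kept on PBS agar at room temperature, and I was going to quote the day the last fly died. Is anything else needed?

Rerun the test on 2% agar with just the salts, trace metals and buffer of the holidic fly diet. Flies on PBS can die days before their reserves would fail, so your figure may be too low. Survival on the mineral base can reach about ten days at 29°C, but evidence is sparse, and your species and temperature need their own test. Include PBS agar, water agar and mineral agar without acetic acid, and follow every fly until death. If the calorie-free media disagree, the shorter time reflects more than reserves.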